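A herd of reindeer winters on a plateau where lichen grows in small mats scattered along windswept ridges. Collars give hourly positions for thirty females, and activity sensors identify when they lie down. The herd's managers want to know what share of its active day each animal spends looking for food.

Start with how the tracks arise. Working one mat produces short, undirected steps. Wandering among mats produces moderate, winding steps. Crossing between ridges produces long, straight steps. Let animal i spend fractions Fᵢ, Bᵢ and Tᵢ of its active time on these, so its search is Sᵢ = Fᵢ + Bᵢ.

A pooled two-state hidden Markov model must divide the middle behaviour. If it assigns a share qᵢ to transit, then approximately

estimated search = Sᵢ − qᵢBᵢ.

Both qᵢ and Bᵢ vary among animals. Equal searchers can therefore receive unequal budgets, and no constant multiplier restores them.

It follows that B needs its own state. Fix lying and unreliable intervals as known states, then fit pooled models with two and three movement states, using gamma steps, zero-mean wrapped Cauchy angles and about 25 starts each. Map both, retaining the third state only if it is coherent and leaves transit fast and directed. Recompute Fᵢ + Bᵢ and see which individual differences remain.

Slow travel could also generate intermediate steps, so confirm feeding with collar video.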